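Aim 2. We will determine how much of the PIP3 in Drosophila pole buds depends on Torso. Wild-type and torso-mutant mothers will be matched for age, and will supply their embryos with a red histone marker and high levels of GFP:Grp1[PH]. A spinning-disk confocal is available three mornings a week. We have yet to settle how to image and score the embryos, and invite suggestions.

Review. This aim removes a signal while leaving its detector in excess. Under those conditions, weak secondary attractions can hold a detector in place, so a pattern may outlive what it supposedly reports.

Here the poles stay fluorescent without Torso, and the bright zone can widen. Binding to other phosphoinositides is one unproven explanation. Any score of overall polar brightness risks the conclusion that Torso contributes nothing. There is also little signal to lose, because Germ cell-less already degrades Torso in wild-type buds.

I recommend scoring individual buds against mitotic time. The evidence is modest, but mutants fall below wild type at cycle 10 metaphase while looking the same 150 seconds before it. Mount embryos on their posterior ends and use a 60× oil objective to collect 20 µm stacks, at 1 µm spacing, every 30 seconds. Segment buds in three dimensions, excluding nuclei from the cytoplasm, and calculate membrane-to-cytoplasm ratios from raw intensities. Plot each embryo's average over the 300 seconds leading to metaphase, and state in the proposal that metaphase is where the genotypes will be compared.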